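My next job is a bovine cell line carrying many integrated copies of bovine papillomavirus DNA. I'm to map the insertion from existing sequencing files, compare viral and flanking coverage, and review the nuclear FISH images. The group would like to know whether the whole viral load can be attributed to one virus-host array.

Even perfect agreement among those readouts won't settle it. In HPV16 W12 subclones, virus-only arrays coexist with the mapped array despite such agreement. I don't know whether this bovine line does the same, so I'll look by fiber-FISH, scoring every virus-positive fiber as spaced or continuous.

Fiber tallies won't give shares. For those I need a Southern blot of the sequenced passage, with a non-cutter for episomes and, separately, a single-cutter that resolves junction bands from genome length. I'll attribute to the alternating array only the junction bands' fraction of viral signal.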